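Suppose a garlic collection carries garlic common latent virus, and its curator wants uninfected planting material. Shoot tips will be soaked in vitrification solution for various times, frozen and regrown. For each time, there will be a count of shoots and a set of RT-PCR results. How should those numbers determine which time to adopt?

A tip can regrow while still infected. Clean yield therefore equals tips frozen × fraction regrowing × fraction of regenerants testing clean. If the last factor is zero, excellent regrowth achieves nothing. Potato virus S behaves this way in potato after ordinary PVS2 exposure and freezing, whereas ribavirin or heat beforehand gives clean plants. On slim evidence, 135 minutes occasionally succeeds there, killing at least 95% of tips.

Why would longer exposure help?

Nobody is sure. Extra stress might kill infected cells, or merely select tips that would have emerged clean anyway. The benefit is unestablished in garlic, so compare times by virus tests, retest negatives after greenhouse growth, and keep your usual time if it yields clean plants.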